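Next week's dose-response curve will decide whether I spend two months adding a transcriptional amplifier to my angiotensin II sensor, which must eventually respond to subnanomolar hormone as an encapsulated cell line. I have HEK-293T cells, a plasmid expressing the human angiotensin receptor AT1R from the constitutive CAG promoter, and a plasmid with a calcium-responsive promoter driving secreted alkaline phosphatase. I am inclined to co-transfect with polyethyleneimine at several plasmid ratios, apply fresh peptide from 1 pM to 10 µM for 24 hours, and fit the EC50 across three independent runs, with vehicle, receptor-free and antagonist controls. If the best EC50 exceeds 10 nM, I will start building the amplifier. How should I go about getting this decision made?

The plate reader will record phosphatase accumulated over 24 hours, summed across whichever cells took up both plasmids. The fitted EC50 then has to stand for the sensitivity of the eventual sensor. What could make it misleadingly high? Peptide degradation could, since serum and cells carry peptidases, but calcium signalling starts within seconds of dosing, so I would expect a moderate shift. What about the cells themselves? The final sensor is a permanent line, whereas polyethyleneimine gives each cell a very different plasmid load. Receptor abundance affects the dose a cell responds to, and reporter abundance affects its leak and its share of the signal. Trying several ratios would not remove that spread, and three runs would repeat any bias. I could therefore cross the 10 nM threshold because of the delivery method alone.

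How large might the error be? First principles will not tell me. It took experimental measurement to find that an EC50 can fall a hundredfold or more on integrating the receptor, though the cause is uncertain and the size may not generalise.

I would use next week's transfection to confirm specificity while starting a pool with stably integrated AT1R. After roughly ten days of selection, repeat the curve with the reporter transfected, checking that subnanomolar doses rise clearly above vehicle. Start the amplifier only if stable cells fall short. I am confident this short delay is worthwhile.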